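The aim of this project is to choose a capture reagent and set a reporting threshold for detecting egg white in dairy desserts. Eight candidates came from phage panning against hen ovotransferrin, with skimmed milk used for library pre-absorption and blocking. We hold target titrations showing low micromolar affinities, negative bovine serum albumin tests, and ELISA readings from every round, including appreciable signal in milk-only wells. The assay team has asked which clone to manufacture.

Measure every candidate against purified bovine lactoferrin and transferrin before choosing a clone or setting a threshold. Both occur in milk and share ovotransferrin's fold. Pre-absorption on milk does not ensure that their binders were removed, and a surviving clone may bind them as tightly as the target. Ranking on target affinity and a negative albumin test could therefore select a reagent that responds to egg-free desserts, or is occupied by dairy protein and misses egg.

The work will proceed in this order.

1. List the proteins in the blocker and check for further relatives by fold as well as sequence.
2. Compare target and milk-only ELISA signals round by round. The existing background may reflect cross-reactive clones, which makes the homologue tests more urgent.
3. Titrate ovotransferrin and both purified homologues in twofold steps from about 0.08 to 10 µM, extending downward if responses saturate. Record each preparation's iron loading, since it affects conformation.
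4. Test bovine serum albumin at the top concentration, adding an unrelated charge-matched protein if space permits.
5. Put the unselected scaffold through the same panel to see whether binding was acquired.
6. Calculate Kd(homologue)/Kd(ovotransferrin) for every pairing, keeping orientation and fitting model constant. Mark any Kd above the tested range as approximate, and treat values from oligomeric binders on dense surfaces as apparent.
7. Reject clones with ratios near one, which show no discrimination, and clones that bind unrelated proteins, which are probably sticky. Homologue binding with otherwise negative controls suggests a shared epitope.

Take the most selective clones into the final assay format, and base the manufacturing choice and threshold on egg-free and egg-spiked desserts. If none is adequate, reselect with a different blocker and counter-selection on the purified homologues, then repeat the measurements. The frequency of depletion failure is unknown, so these candidates must be judged on their own binding data.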